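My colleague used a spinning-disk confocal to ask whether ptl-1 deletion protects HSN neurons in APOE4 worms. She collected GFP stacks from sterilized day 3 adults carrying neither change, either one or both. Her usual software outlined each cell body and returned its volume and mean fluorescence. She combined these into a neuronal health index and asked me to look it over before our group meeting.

The index is confounded because ptl-1 deletion alone makes somas look larger and dimmer. Reopen the stacks and calculate the fraction of proximal axons with extra right-angle turns, atypical diagonal stretches or anterior hooks. These resemble guidance errors but accumulate during adulthood. Count blebbing, beading and absent processes or cells separately, since they track dysfunction inconsistently, and confirm absences without relying on GFP. Path scoring rests on one laboratory's work, so check that it ranks the strains as internal hatching does in unsterilized siblings.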